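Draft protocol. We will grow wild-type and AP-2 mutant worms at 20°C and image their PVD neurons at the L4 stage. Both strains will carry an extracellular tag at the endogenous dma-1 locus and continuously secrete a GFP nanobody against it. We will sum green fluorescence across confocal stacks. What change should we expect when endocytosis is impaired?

Comments. Overexpression can misplace receptors, but tagging the endogenous locus avoids that.

Notice instead that labelling never stops. Any persistent mark, given time to travel, builds up away from its origin. When antibody-secreting cells are loaded into tiny capture particles, for example, stray antibody sticks to neighbouring particles and makes idle cells look productive.

Your nanobody travels into the neuron on DMA-1 and probably keeps glowing there, despite acidity and degradation. Expect the AP-2 mutant to be dimmer, with fewer puncta in the axon initial segment, which could be mistaken for loss of surface receptor. Since brightness includes receptor that has left the surface, locate the signal before interpreting it:

1. Compare summed punctate and diffuse green in wild type.
2. Check puncta against AP-2 and RAB-7 to help distinguish surface clusters from late endosomes.
3. Score total intensity and puncta per micron separately, and suspect reduced uptake if both drop.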